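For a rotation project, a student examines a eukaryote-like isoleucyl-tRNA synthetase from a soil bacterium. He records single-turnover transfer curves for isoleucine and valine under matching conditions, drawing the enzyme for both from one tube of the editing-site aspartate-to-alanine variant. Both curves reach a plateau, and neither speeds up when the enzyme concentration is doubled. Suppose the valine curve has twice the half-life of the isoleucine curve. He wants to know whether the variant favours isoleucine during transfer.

**1. What should he calculate?**

He should divide the isoleucine rate constant by the valine rate constant. Since k = 0.693/t½, twice the half-life means half the rate, and k(Ile)/k(Val) is 2. Provided the difference exceeds the experimental uncertainty, the variant transfers isoleucine twice as fast. His checks have already excluded incomplete curves and rate-limiting binding.

**2. Could the substitution's effect on synthesis make this comparison misleading?**

It cannot do so here. Replacing the editing aspartate can slow transfer severalfold despite its distance from the synthetic site. That creates false discrimination when valine in the variant is compared with isoleucine in the wild type. His curves came from the same protein, so any general slowing is present in both and cancels in the ratio. No adjustment is needed.

**3. What should his report say?**

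It should give both rate constants with their uncertainties and state that this variant shows a twofold preference for isoleucine at transfer. Overall accuracy is a separate quantity that also depends on activation and editing.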